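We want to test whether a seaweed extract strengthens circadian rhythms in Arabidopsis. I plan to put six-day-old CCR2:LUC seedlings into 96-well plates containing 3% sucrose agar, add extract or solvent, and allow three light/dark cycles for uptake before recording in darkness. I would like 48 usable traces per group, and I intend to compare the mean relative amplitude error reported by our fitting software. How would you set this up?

Settle the uptake period first. Light/dark cycles in the wells can themselves increase damping, scatter periods and delay phase by about an hour each. After three, you might be unable to fit a quarter of your controls. An extract that merely prevented this decline would appear to strengthen and advance the rhythm.

1. Run a solvent-only pilot with zero, one, two and three cycles in the wells. Vary the transfer day so that all seedlings are the same age at recording. This also checks the effect locally, which matters because it is known from only one laboratory and its cause is unclear.
2. Choose the shortest stay that permits treatment. Ideally, finish entrainment on the growth plates, transfer at about six days late in the light period, and begin recording that dusk.
3. Give extract and solvent groups identical stays. For repeats on different days, stagger sowing and transfer so that nothing waits for the instrument.
4. Divide the number of traces you need by the fraction successfully fitted in the pilot. If a quarter fail, load 64 seedlings to obtain about 48.
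5. Use FFT nonlinear least squares on the same window throughout, spanning at least three cycles. Read phase at the second circadian peak, and use the standard deviation of period for precision.
6. State the percentage of failed fits. A mean relative amplitude error (RAE) based on fitted traces omits the weakest plants, so also calculate (sum of fitted RAEs + number of failures) / total seedlings. A higher value indicates weaker rhythms.
7. Plot these measures and damping against days in the wells. If controls worsen with time, some of the extract's apparent benefit may be protection against that decline. Testing the extract at both a short and a long stay will help you judge this.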